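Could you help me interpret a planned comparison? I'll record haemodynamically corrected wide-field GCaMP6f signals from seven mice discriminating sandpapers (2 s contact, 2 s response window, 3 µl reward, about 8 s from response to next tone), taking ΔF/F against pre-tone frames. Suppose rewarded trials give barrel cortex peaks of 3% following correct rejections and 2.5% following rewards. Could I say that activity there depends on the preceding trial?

Wide-field GCaMP6f imaging reports pooled calcium activity, mostly from the upper cortical layers, and ΔF/F expresses each response relative to the frames you choose as baseline. Anything left over from the previous trial in those frames therefore affects the next peak. A baseline raised by about 0.5% of resting fluorescence after rewards would be enough to turn 3% into 2.5%, so it is worth asking whether the reward signal could last that long.

With your timing, that is unlikely. GCaMP6f decays over a few hundred milliseconds, and a mouse usually finishes a 3 µl drop and the associated licking within roughly two to four seconds. That leaves several seconds, or many indicator decay times, before the next tone. Blood volume and oxygenation recover more slowly, but you are correcting for those. You are also comparing rewarded trials with rewarded trials, so the current texture and outcome are the same in both groups.

So yes, provided the difference is consistent across animals, you could say that barrel cortex activity depends on the preceding trial. Calculate the mean peak for each condition within each mouse, using the same region and time window and drawing both trial types from the same sessions. Then test the seven paired differences, treating the mouse as the unit of replication. Show the individual pairs and a confidence interval alongside the averaged traces.

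You could report it as: "On rewarded trials, peak barrel cortex responses were 0.5 percentage points of ΔF/F higher, or 20% larger, after correct rejections than after rewarded trials." That wording claims a dependence on trial history and leaves open how it arises, whether through adaptation, expectation, arousal or the way the mouse samples the texture.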